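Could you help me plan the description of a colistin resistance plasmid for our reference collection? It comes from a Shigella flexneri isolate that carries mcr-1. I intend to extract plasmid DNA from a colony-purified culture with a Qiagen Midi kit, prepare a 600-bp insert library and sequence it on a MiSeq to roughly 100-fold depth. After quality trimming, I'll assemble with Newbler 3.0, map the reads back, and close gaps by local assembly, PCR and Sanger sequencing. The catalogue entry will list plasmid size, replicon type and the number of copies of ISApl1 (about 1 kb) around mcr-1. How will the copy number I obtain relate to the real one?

The main difficulty is that ISApl1, at about 1 kb, is longer than the 600-bp inserts. No read pair can span a whole copy, so identical copies will probably collapse into one contig in the first assembly. If that draft were the final product, two copies could be reported as one, or their flanks joined incorrectly.

However, Newbler normally breaks contigs at such repeats, leaving gaps that the planned finishing addresses. Read pairs crossing each end of the element identify its neighbouring sequences, and a collapsed two-copy contig should show about twice the depth of the plasmid backbone, which is readily seen at 100-fold coverage. PCR between unique flanks then gives products of roughly 1.5 to 2 kb, easily covered by Sanger reads. To change the count, a false join would have to survive both read mapping and this direct check, which is unlikely for the usual zero, one or two copies. Even an orientation error would not itself alter the number.

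A second possibility is that ISApl1 moves or is lost during culture, or that copies on other replicons inflate its depth. Rearrangement would have to affect a large share of the plasmids to change the consensus, which is improbable during brief growth from one colony. Copies elsewhere would have different flanks and would not be assigned to the mcr-1 locus by junction sequencing.

The copy number from the finished sequence should therefore match the real number around mcr-1, whether that is zero, one or two. It should be taken from the closed plasmid, with each copy confirmed using primers in unique DNA on either side, and any partial copy listed separately. Plasmid size and replicon type can be reported from the same sequence.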